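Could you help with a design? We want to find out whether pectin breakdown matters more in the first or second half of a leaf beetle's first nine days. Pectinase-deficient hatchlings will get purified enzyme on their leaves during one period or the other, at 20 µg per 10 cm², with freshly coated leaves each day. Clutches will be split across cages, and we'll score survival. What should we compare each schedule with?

People usually worry first about hardy families landing in one treatment, but splitting clutches across the cages takes care of that.

My concern is that you are asking about an activity, and can supply it only by supplying the stuff that carries it. Carriers have effects of their own, which get booked to the activity if the control lacks both. Lipid-protein disks used to bring a signal to mouse blood progenitors can increase cell numbers even when empty, and no one knows why.

Your carrier is the enzyme molecule itself. These hatchlings have trouble releasing protein from leaf cells, so a film of it on the outside is probably a meal worth having. Against vehicle alone, you would overrate pectin breakdown. You might also name as its critical period the days when larvae simply need protein most, although that timing effect is only a suspicion.

A dose as small as yours can give partial rescue with no catalysis at all. For each period, run vehicle, active enzyme, boiled enzyme and serum albumin, matching protein mass and wetting agent, and confirm that boiling abolished activity. Plan for the two protein controls to land between the others, and pilot them so that you can size groups for the narrowest gap that matters. Albumin against vehicle will estimate what protein alone buys. To answer your question, test whether the advantage of active over boiled enzyme differs between periods, allowing for cages.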